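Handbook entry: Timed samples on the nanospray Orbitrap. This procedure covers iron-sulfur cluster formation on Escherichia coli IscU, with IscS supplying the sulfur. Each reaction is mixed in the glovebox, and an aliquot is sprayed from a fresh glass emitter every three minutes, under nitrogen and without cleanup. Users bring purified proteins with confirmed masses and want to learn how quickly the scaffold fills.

Run these reactions in deoxygenated 200 mM ammonium formate, pH 8.0.

1. Exchange both proteins into it, because the customary ammonium acetate inhibits assembly in the tube, whichever emitter you use.
2. Follow matched anaerobic reactions at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, because formate also slows assembly somewhat.
3. Divide the initial formate slope by the Tris slope to estimate the activity retained.
4. Check your aliquots against the optical formate curve before fitting, since spraying can distort proportions. Label all rates as specific to formate.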